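Locking part of a model pushes its error into the unlocked parts, often without spoiling the fit.

A polymer film levelling on a nonstick coating gains speed by slipping. An analysis that forbids slip can still reproduce the film's shape, by making the liquid several times too runny.

A population that expanded twice can carry two peaks in its distribution of DNA differences. A model permitting one expansion dates whichever peak dominates, and may pass its test regardless.

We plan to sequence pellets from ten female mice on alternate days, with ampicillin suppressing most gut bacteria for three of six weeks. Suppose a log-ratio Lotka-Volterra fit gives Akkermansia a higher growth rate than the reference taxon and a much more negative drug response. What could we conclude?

Here the locked part is total load, and the coefficients must compensate, as viscosity and date do. Load multiplies only interactions, yet on limited evidence these stay fairly close to absolute-fit values, and drug effects closest. Growth rates can lose all agreement, probably because they are the intercepts. The relative drug response is thus credible, while the growth advantage could even be reversed. Before reporting:

1. Measure totals, divide by their overall mean, and take the variance.
2. Near or above 1, withhold the growth claim. Far above 1, even the other coefficients are untested.
3. Fit both ways with ridge, subtract the reference's parameters from the absolute fit, and compare each class separately.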